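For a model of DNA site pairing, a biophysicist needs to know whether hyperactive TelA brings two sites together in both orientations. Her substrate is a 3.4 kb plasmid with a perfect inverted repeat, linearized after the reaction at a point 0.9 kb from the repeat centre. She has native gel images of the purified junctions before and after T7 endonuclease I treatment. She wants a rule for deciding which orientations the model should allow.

A hasty rule would exclude an orientation whenever doubled-arm bands were missing, although the digest may have erased that information.

Two joined molecules contribute arms a, a, b and b, with a = 0.9 kb and b = 2.5 kb. Cutting two strands preserves pairs: a + b = 3.4 kb, or 2a = 1.8 kb and 2b = 5.0 kb where like arms were joined. Cutting all four gives just a and b, whatever the orientation. Her type of junction mainly yields this second pattern, even in mild digests.

She should therefore expect 0.9 and 2.5 kb to dominate and exclude neither orientation on that basis. Those bands should be absent from untreated junction and from digested, unreacted linear substrate, ruling out ordinary telomere resolution and cutting of the site itself. She can then seek paired arms using less nuclease over a time course, and infer orientation only from those.

An asymmetric centre offers no assured escape, since one such plasmid can produce either pattern. Four-strand cleavage is itself an inference from one laboratory's qualitative gels, and it could reflect overdigestion.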